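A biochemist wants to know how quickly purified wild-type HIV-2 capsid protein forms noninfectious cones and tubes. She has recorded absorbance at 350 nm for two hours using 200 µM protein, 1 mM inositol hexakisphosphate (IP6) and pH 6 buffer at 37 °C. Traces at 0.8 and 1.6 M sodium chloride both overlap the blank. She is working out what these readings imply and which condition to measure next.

Particles scatter light, so blank-corrected absorbance is roughly A = k × c × f, where c is protein concentration, f is the assembled fraction and k depends on particle size and shape.

The anion governs f. Chloride leaves it near zero, even at 3 M with IP6, so substitute 1 M potassium glutamate, which should raise it within minutes.

Since A cannot identify shape, choose pH 7.0 for cones and tubes; pH 6 would mainly report spheres. Laboratories' results conflict, so repeat both salts at pH 7.0 and verify the products by electron microscopy.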